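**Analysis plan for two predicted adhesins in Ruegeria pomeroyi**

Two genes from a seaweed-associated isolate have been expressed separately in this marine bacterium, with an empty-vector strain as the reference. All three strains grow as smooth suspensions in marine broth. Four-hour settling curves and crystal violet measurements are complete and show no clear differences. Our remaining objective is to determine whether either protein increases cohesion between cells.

The deciding outcome will be dispersal after forced contact. Our existing measurements require spontaneous clumping or surface attachment, so they leave adhesion between packed cells untested.

Late-exponential cultures will be diluted to OD600 0.5, and 5 mL portions pelleted in identical 15 mL tubes for 5 minutes at 3,200 × g and 4 °C. Pellets must remain undisturbed in their own supernatant, because their breakup is the signal. During room-temperature rolling at 33 rpm, we will read triplicate 100 µL samples from the top at 0, 30, 45, 60, 90 and 120 minutes. Final resuspension will check total OD.

Typical effects are unknown, so a pilot will establish variability and confirm gradual control dispersal. At least three independent experiments will each supply one trapezoidal area per strain for one-way ANOVA and Tukey comparisons.

A reduced area will be described as resistance to dispersal, without claiming direct binding. A negative finding will require verified surface display and a confidence interval for the difference within our chosen margin of ±15% of the control area. Intervals spanning both zero and that margin will be called inconclusive.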